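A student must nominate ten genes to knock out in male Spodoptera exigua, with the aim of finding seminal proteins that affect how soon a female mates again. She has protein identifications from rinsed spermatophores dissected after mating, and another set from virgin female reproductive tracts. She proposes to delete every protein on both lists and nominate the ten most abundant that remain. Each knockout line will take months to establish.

**1. What could this quick shortlist get wrong?**

It drops male proteins that females also make, and it can retain female proteins secreted only upon mating. Rinsing may not remove those, so she could spend months on a protein that males never transfer.

**2. What material should guide her choice?**

She should use spermatophores that males finish alone, as this species does after interrupted copulation. She pairs virgins during darkness, allows five minutes of coupling, and gently removes the female. The male stays alive in a clean vessel until his spermatophore is complete. She collects it with clean forceps, snap-freezes it promptly and extracts with protease inhibitors. Practice pairs and natural specimens teach her when it is finished.

**3. What should she check before committing?**

She should search for semi-tryptic peptides, since cleavage persists outside the female, implicating male proteases. Purity and equivalence to natural spermatophores remain unproven, so she should seek each nominee in virgin male tracts and natural spermatophores, using the female list to flag possible carryover.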